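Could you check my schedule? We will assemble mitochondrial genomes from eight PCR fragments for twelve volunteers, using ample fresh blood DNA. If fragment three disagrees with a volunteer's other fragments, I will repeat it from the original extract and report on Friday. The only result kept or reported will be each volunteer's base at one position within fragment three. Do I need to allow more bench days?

Damaged template would be most people's concern, but fresh blood DNA makes that unlikely.

Your plan does resemble a risky one, in which separately handled pieces conflict and only the dissenter is retested. That misleads when the repeat is taken to vouch for the untested pieces. In a mitochondrial assembly, the odd fragment can be the only one from the right person, so it reproduces while most of the genome remains someone else's.

Such a swap could happen here, but it cannot change your answer. Your one position lies in the fragment that you are making afresh, and you conclude nothing from the other seven. Repeat fragment three from the extract, call the base from the new reads, and keep Friday.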